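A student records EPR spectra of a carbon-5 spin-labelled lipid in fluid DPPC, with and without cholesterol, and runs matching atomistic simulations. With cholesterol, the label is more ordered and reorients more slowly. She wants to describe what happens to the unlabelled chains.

**Do the unlabelled chains slow equally?** Probably not. In simulations, expect much higher order but nearly unchanged correlation time, even when the label slows twofold.

**Does confinement speed their relaxation instead?** A fixed-diffusion cone model predicts so, but slower diffusion offsets the narrower range.

**What should she calculate?** She should take u as the normalised cross product of carbon 5's C–H bonds and fit ⟨P2(u(0)·u(t))⟩ = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². This separates order, S, from time, wτ1 + (1 − w)τ2. Laboratories' findings vary, so she should check both compositions herself.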